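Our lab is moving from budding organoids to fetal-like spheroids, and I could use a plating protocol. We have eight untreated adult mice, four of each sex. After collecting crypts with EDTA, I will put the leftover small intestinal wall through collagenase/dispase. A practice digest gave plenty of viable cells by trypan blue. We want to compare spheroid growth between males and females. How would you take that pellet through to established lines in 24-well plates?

The usual move is to resuspend the pellet in Matrigel and make domes, but with this fraction only around a third of mice will produce spheroids. You could be left with two or three lines and mistake the gaps for a sex difference. Good viability does not protect you, because the missing ingredient is a period of attachment before the cells are enclosed.

Use a sandwich, taking these volumes as starting points.

1. Spread 150–200 µL Matrigel in each well and solidify it at 37°C.
2. Give the cells two washes in Advanced DMEM/F12 with antimicrobials (basal medium) containing 2 mM EDTA, followed by two in DPBS with 10% serum. Pellet at 300 × g for five minutes at room temperature each time.
3. Take them up in liquid EGF/Noggin/R-spondin medium (ENR), with no gel in it, and pipette about 250 µL onto each base.
4. Leave the plate for an hour at 37°C with 5% CO2. This is the step that matters most.
5. Carefully draw off the medium and anything floating.
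6. Overlay with 100–150 µL Matrigel. Once it is firm, add 500 µL ENR containing 10 µM Y-27632.
7. Two days later, move to basal medium and feed on alternate days. Continued ENR makes the spheroids darken and shrink unless you replate every two days.
8. Watch for transparent cysts among the mesenchyme near day six. Split them when large but still clear, then every four to six days. Regular domes are fine from the first passage.

Check that the cysts keep expanding without growth factors after replating has removed the mesenchyme, since ordinary organoids can also look cystic beside stromal cells.

Nearly every mouse should give a line. That expectation comes from a single laboratory, so plate part of your first digests as domes to see the difference yourself.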